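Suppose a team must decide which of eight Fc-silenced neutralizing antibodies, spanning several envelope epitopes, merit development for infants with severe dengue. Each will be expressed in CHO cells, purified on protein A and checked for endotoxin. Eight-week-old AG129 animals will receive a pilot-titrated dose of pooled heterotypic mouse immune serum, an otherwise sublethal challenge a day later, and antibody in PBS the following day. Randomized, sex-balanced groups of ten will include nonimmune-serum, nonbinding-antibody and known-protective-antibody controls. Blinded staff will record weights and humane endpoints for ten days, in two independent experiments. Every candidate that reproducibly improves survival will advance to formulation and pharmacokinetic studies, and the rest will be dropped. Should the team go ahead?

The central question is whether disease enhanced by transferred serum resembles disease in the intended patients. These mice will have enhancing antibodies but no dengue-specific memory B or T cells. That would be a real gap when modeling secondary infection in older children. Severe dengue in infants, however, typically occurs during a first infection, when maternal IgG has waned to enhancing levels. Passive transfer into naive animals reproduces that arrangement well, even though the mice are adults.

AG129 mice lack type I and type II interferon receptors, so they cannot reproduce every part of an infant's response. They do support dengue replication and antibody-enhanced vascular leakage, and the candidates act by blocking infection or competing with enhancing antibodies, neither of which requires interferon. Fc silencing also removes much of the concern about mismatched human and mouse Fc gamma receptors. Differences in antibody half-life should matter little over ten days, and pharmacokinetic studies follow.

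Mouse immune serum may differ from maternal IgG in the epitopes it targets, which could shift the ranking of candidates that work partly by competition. Could that shift be large enough to turn a pass into a failure? A virion coated with serum IgG can still enter cells through Fc receptors unless the candidate neutralizes it despite that coat or displaces enough of it. Success therefore depends on where the serum antibodies bind and how tightly. These eight candidates span several epitopes, so one could lose to antibodies that are abundant in mice yet do well against those a human mother passes on. Under the proposed rule it would be dropped for good.

The controls would not expose this. They show that enhancement occurs and that one antibody can overcome it, while a second experiment with mouse serum would simply repeat the bias. How many candidates are affected is unknown, but the risk bears directly on the decision.

The team should keep the design and base elimination on heterotypic human convalescent sera, testing at least two donors separately, with nonimmune human serum as the control. Each serum needs its own pilot titration, since the enhancing dose will not carry over. Failure against mouse serum alone should not remove a candidate.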